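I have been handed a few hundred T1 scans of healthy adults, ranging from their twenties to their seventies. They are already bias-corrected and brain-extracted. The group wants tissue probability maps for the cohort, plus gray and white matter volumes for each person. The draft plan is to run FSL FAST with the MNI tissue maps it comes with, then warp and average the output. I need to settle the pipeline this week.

What would that average contain? Every segmentation would lean the same way under the MNI priors, and averaging preserves shared error, however clean the maps look. Using them only for initialization won't protect me, since that can be worse than no priors, apparently giving too much white matter and too little gray. So my priors must come from prior-free segmentations.

1. I'll group the scans into decades. Five-year bands work about as well but would spread my scans thin.
2. I'll run FAST on each brain in native space without `-a`, `-A` or `-P`, keeping the partial volume maps. I'll inspect them for recurring errors, such as lesions labeled gray matter.
3. For each band, I'll scale the scans to a common gray matter intensity, align them rigidly to MNI to preserve size, and average. Then I'll repeat nonlinear registration and averaging, coarse to fine, until the root mean square difference between successive templates levels off.
4. I'll apply each person's final transform to their partial volume maps and average each tissue separately.
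5. I'll register the band's priors to each person and resegment, giving the priors with `-A`, the transform with `-a`, and adding `-P`. That last flag keeps them active through the final classification. Without it, age matching may buy me nothing.

To check accuracy, I need manual labels on held-out scans. I'll compute Dice, 2|A∩B|/(|A|+|B|), between automatic mask A and manual mask B, along with signed volume differences, separately for gray and white matter. Prior-free and MNI-seeded runs will be my baselines. I expect to beat the prior-free run for gray matter, though perhaps not for white.

The evidence for this approach is limited and mostly from younger adults, so I'll include older brains in that check. Without manual labels, I can report only sensitivity to the priors.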